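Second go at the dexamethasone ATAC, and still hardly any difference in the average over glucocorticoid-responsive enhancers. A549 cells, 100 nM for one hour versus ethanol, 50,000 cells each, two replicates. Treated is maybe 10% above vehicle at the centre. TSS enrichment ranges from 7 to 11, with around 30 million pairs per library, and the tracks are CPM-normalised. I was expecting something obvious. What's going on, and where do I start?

My best bet is that a responsive minority is being diluted in the average. GR mostly binds chromatin that is already open, and an enhancer list from other cells or conditions will include many sites that do nothing in yours. Start with a heatmap sorted by fold change, and inspect FKBP5, PER1 and TSC22D3 in the browser.

1. If those loci open but most rows do not, refine the list. Use distal GR ChIP-seq peaks from dexamethasone-treated A549, available from ENCODE, centre on their summits, and split by GR motif strength. Expect the largest gains at initially weak sites with strong motifs. Select on this independent evidence, since choosing by your own fold change is circular.

2. If the difference tracks library quality, fix the normalisation. CPM does not correct for signal-to-background, and TSS enrichment of 7 versus 11 can easily hide a modest effect. Count reads in consensus peaks, run DESeq2 or edgeR, and scale the tracks with those factors.

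3. If even the known loci are flat, check the treatment. PER1 and TSC22D3 should rise severalfold by qPCR within one to two hours. Use fresh dexamethasone and 24 to 48 hours in charcoal-stripped serum, since serum steroids can raise the baseline.

Only repeat the ATAC after these checks, with three or four replicates and an added four-hour point. If induction works but opening stays modest, H3K27ac is usually the more responsive readout.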